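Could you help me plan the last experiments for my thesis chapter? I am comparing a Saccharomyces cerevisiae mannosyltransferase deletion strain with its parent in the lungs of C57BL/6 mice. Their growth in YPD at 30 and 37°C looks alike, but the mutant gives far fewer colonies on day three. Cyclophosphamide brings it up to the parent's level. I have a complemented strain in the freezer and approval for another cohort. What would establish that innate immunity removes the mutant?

Lung counts reflect growth minus death at whatever temperature the mouse provides. That is roughly 36.5°C by day and nearly 38°C at night, and a mutant that thrives at 37°C can fail a degree higher. Cyclophosphamide can cool mice by about 1°C, so it may have relieved heat stress in your mutant alone. I would proceed as follows.

1. Thaw the complemented strain and grow all three at 30, 36, 37, 38 and 39°C. Run liquid curves and agar dilution spots, since the defect may be stronger in one.

2. Put a calibrated probe in medium-filled central and edge wells, aiming for ±0.2°C. A reader running cool could conceal the problem.

3. Divide mutant growth rate by parent growth rate at each temperature in at least three independent runs. This allows for the parent slowing too. Map any decline in half-degree steps and confirm that complementation repairs it.

4. Record core temperatures in drug and vehicle mice, in light and dark phases, from before dosing until harvest. Suspect confounding if the growth ratio is lower at vehicle temperatures. If relative growth and viability are flat across that range, cooling is unlikely.

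5. For each treatment, subtract mean log10 mutant burden from mean log10 parent burden. Cooling and immunosuppression can both shrink this deficit, so even a significant interaction cannot choose between them.

6. Include treated mice warmed to match control core temperatures. If the deficit returns, that supports a thermal cause. If rescue persists, it supports immunity or another drug effect. Alternatively, deplete specific immune cells, verifying both depletion and unchanged temperature.

Do the cultures before committing your cohort. Evidence for rescue by cooling is thin and has not been confirmed with a warming control, so your own measurements should decide. Both causes may contribute.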